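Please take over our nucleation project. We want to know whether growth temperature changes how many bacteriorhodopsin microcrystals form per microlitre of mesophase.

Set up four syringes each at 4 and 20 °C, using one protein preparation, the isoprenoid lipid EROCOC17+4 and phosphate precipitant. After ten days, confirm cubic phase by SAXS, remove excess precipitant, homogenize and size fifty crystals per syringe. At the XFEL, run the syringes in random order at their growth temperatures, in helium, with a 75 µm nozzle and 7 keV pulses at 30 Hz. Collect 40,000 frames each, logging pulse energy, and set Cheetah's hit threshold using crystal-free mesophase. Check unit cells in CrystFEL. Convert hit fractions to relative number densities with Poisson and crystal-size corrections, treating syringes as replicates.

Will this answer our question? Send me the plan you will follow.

Let's follow a crystal from its syringe to the beam. It spends ten days at 4 or 20 °C, and our first worry is that the cold lipid stops being cubic. That would be serious with monoolein, but EROCOC17+4 tolerates cold, and SAXS checks the phase. Injection at the growth temperature limits dissolution or fresh nucleation, while helium avoids the strong evaporative cooling of a vacuum.

Next the crystal is homogenized. Thin plates could break, but small crystals generally tolerate gentle mixing, and we size them afterwards, so the correction describes what we inject. Pulse energy logging and random order cover beam drift, while the unit cells should reveal a change of crystal form.

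Now the crystal leaves the nozzle. Its chance of being hit depends on how much mesophase the pulse crosses, so the Poisson correction gives us crystals per probed volume. We are assuming that this volume is equal at both temperatures because the nozzle is the same. But mesophase is viscoelastic: it can swell on exit and be drawn thinner by the sheath gas, and both responses depend on temperature. As a rough illustration, streams of 65 and 85 µm would give a 30% difference in apparent density from identical suspensions. Because injection temperature always matches growth temperature, every replicate would share that bias, and neither SAXS nor unit cells would expose it. Running everything at one temperature would help, but could change the crystal population while it waits.

I will follow your plan with one addition: we image the stream at the interaction point throughout each run, keep frames from steady, centred flow, and normalize each syringe's density by its measured path length. I am fairly confident that unequal thickness is a real risk, though I cannot predict its size. With that correction, we should learn whether growth temperature changes the relative number of detectable crystals per microlitre.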